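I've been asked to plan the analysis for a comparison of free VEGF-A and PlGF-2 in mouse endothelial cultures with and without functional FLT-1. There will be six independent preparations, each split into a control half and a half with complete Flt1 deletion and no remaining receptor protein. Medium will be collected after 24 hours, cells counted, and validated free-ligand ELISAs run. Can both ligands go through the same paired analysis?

Unequal growth is the obvious concern, but the counts let me allow for cell number.

I am disabling one binder and comparing the responses of two partners, so I should ask whether the intervention reaches both equally. With a neutralizing antibody it might not. An antibody can dislodge one ligand and leave another attached, making the second look as though it had never been held.

That requires a receptor still present to hold the resistant ligand. Our deleted cultures have none, so neither ligand can stay behind on FLT-1, and a displacement assay would have nothing to test.

The same analysis will therefore do for both. I'll normalize to cell number, calculate the log ratio of deleted to control within each preparation, and report each ligand's mean and confidence interval, with the six preparations as the replicates.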